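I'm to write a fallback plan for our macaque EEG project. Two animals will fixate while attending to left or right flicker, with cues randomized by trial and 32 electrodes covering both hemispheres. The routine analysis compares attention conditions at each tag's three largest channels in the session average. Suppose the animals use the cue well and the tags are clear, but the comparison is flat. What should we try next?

More sessions would help if noise were the problem. First, though, I notice that we'd have looked for change only where there was most signal to begin with. That works for uniform amplification. A response that expands can leave its maximum nearly untouched, and repeating measurements there won't recover what happens farther out.

Our three channels will probably sit opposite each stimulus, leaving 29 unexamined. We might spend months retraining animals whose attention effect is already in the files.

In humans, attention can modulate lateralized flicker responses ipsilaterally although they peak contralaterally, so even selection from pooled conditions can miss it. Expansion is just a candidate explanation, and contralateral gain occurs as well. For macaques I have only a suspicion, but checking needs no new recordings.

I'll specify a cluster-based permutation test over all 32 electrodes now. Sign-flipping participants' maps is useless with two animals, so I'll test each separately, shuffling cue labels among trials within sessions at least 1,000 times. Each shuffle will repeat the attended versus unattended comparison, cluster adjacent same-sign statistics passing p < .05, and retain the largest absolute sum. I'll use that distribution's 97.5th percentile to allow for two tags. Alongside the test I'll plot both conditions and their difference, which should reveal whether any modulation falls outside our three channels.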